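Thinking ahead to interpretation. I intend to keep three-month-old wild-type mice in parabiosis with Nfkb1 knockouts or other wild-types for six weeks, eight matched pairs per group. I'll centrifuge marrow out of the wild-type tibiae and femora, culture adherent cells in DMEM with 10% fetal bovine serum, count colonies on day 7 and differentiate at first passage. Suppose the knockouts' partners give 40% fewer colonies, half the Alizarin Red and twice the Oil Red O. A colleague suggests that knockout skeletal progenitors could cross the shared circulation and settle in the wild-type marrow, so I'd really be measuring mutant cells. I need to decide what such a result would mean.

The result would mean that sharing a circulation with a knockout reduces colony formation by wild-type marrow progenitors and shifts their cultures from bone towards fat.

For mutant progenitors to explain changes this large, they would have to make up a substantial share of the colony-forming cells. Skeletal progenitors are tissue residents that are extremely rare in blood and engraft poorly even when infused. Six weeks beside an unirradiated partner with occupied niches should transfer a negligible number. A few immigrants could neither displace 40% of the colonies nor plausibly take over by first passage. Blood cells do cross, but they do not found fibroblast colonies or become osteoblasts or adipocytes, and any influence they exert is part of the blood-borne effect being tested.

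The wild-type pairs control for surgery and parabiosis itself. With the pair as the unit of analysis, I would conclude that the knockout's circulating environment, whether soluble factors or leukocytes, impairs wild-type progenitors in a way that persists into early culture.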